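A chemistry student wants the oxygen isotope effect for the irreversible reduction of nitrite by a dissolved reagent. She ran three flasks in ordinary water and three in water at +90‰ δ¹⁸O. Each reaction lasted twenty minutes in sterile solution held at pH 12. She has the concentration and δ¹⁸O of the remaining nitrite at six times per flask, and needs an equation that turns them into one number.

Fit a single Rayleigh line to all six flasks. The equation follows from the two processes that can alter the remaining nitrite.

Let f be the fraction left and ε the isotope effect, positive when light molecules react faster. Consumption enriches the residue, while oxygen exchange at rate k pulls it towards the water's value plus an equilibrium offset, εeq:

dδnitrite/dt ≈ −ε d(ln f)/dt + k(δwater + εeq − δnitrite).

When cells drive rapid exchange, any error in the second term is magnified by the label and can leak into ε. Such experiments need several graded waters, fitted separately before pooling.

These flasks, however, are sterile and at pH 12. Chemical exchange is promoted by acid and is negligible over twenty minutes in so alkaline a solution. Setting k to zero and integrating gives

δnitrite ≈ δinitial − ε ln f.

The water has dropped out, so both sets of flasks measure the same quantity. Regress the change in nitrite δ¹⁸O on −ln f and report the slope as ε, with an uncertainty that reflects variation among flasks.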